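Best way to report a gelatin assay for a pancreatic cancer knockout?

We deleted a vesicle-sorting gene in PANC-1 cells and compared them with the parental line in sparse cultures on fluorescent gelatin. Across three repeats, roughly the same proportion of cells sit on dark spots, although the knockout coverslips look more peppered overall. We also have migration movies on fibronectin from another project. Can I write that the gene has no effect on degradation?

Not yet, because the peppering may be your result. Protease exported on vesicles can make spots well away from cells, and these can multiply even when the proportion of degrading cells stays flat.

Recount with the genotypes hidden, sorting spots by whether they fall within a thresholded, hole-filled actin silhouette. Keep your existing percentage. Add underlying spots per degrading cell and, most importantly, outlying spots per square millimetre of cell-free gelatin. Avoid merging them into spots per cell, which would shrink the stronger effect. Both lines need equal density and incubation, and outlying counts should exceed those on a no-cell blank.

A reviewer will ask whether the knockout just wanders farther. Your fibronectin movies cannot answer that, since speed differences depend on substrate. Make new ones on the assay gelatin, with a frame every 10 minutes for 16 hours. If the knockout is no faster, wandering becomes unlikely, although it could still leave more holes along an equal path.

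To establish secretion, immunoblot serum-free conditioned medium loaded by cell count, check pelleted vesicles for the candidate protease and CD63, then deplete that protease and repeat all three measurements.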